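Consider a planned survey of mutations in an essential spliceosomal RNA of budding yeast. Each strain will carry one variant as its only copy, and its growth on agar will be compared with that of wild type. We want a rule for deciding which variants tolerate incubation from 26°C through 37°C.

A verdict based on the two extremes could call a sensitive variant tolerant. Let g(T) be growth relative to wild type at temperature T. Tolerance requires g to stay high throughout the range, but each plate samples only one T. Taking g(37) as the minimum assumes that growth never rebounds with warming. Yeast relying on certain full-length, plasmid-borne boi1 alleles violate this, with g(26) and g(37) high and g(35) near zero.

Rebound is unproven for these RNA variants, so begin by measuring g at 26, 30, 35 and 37°C. Repeat any dip, and classify each variant by its lowest reproducible value.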